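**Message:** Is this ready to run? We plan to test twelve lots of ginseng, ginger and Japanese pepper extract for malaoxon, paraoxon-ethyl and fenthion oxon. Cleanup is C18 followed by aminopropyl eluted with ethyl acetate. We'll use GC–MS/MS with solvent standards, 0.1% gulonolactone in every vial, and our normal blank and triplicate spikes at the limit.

**Reply:** I pause whenever the calibrants are cleaner than the samples, because other ingredients can hold down a signal and let an excessive residue pass. With this very preparation, paraoxon-methyl and fenchlorphos oxon can appear at about half strength, although oxons supposedly read high. Gulonolactone and the herbal matrix may bring that about jointly.

But the effect needs a susceptible compound, and neither is on your list. Your paraoxon is the ethyl one. With this matrix, cleanup and protectant, all three of your analytes give roughly 80–90% against solvent standards, which is acceptable.

Go ahead as written, with no doubling of results. Judge the routine spikes by the usual criteria of 70–120% recovery and a relative standard deviation no greater than 20%, and report from the solvent curve.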